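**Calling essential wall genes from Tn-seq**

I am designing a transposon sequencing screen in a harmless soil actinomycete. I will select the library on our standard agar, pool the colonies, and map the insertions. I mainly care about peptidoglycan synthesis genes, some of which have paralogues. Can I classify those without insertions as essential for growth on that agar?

Not from that alone, because your library contains only mutants that survive initial selection. In walled *Kitasatospora viridifaciens*, *murG* deletions are missed on routine maltose-yeast extract agar but recovered on high-sucrose L-phase medium (LPMA), which may osmotically activate a backup gene. They then sporulate normally on the routine agar.

To see whether anything similar affects your screen, split the mutagenised cells between standard agar and complete LPMA before selection, checking that known dispensable genes get insertions on both. For genes hit only on LPMA, make PCR-verified deletions there and test them on standard agar before classifying them.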